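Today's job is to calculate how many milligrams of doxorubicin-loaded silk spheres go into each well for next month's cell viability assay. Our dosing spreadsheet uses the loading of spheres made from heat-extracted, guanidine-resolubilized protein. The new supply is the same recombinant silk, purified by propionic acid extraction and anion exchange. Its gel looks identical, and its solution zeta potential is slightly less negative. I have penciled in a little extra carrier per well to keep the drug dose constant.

That extra carrier could push my dose the wrong way. Without guanidine treatment, acid-extracted silk can assemble into more negative spheres despite its solution reading, and might carry over half again as much drug. The evidence is preliminary, so I need our own value. I'll make spheres from both stocks, check their zeta potentials in 10 mM NaCl, and incubate 1 mg overnight with 1 ml of 25 µg/ml doxorubicin. Micrograms lost from the supernatant give loading per milligram. Dividing the target dose by that gives sphere mass per well. I'll measure release separately.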